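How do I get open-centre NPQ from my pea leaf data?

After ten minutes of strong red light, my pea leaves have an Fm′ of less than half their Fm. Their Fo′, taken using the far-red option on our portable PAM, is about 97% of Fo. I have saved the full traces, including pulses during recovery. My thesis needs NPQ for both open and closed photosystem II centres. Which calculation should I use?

Use (Fo/Fo′ − 1) × Fm/Fo for open centres and Fm/Fm′ − 1 for closed ones, but don't enter raw values. Some PAMs emit slightly more measuring light whenever their far-red is running. If yours adds 2%, your 97% is really about 95%, and you are missing around two-fifths of the drop.

To find out, replace the leaf with a stable fluorescent standard, keep your settings, and switch far-red on and off. Repeat with something non-fluorescent to exclude an additive offset. Divide each leaf value collected under far-red by the standard's on/off ratio. Then take the photosystem I background off all values, testing a range near 30% of Fo if you can't measure it. Now apply the formulas.

Your recovery traces offer a useful check. Pair each Fm′ with the F′ immediately preceding it, keeping only points where the actinic light is off and centres have reopened. For each leaf, fit y = Fm/F′ − 1 against x = Fm/Fm′ − 1. Quenching barely changes within a pair, so the gradient estimates open NPQ divided by closed NPQ. If it disagrees with your direct ratio, revisit the calibration and the reopening.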